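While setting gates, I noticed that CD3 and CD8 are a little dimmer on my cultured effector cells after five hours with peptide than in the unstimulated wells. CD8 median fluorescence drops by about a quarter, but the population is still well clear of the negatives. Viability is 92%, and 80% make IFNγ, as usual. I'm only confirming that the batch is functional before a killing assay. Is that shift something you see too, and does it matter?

Yes, that shift is expected, and it doesn't matter here. Peptide recognition causes internalization of the TCR/CD3 complex, and CD8 commonly drops with it. With 92% viability and your usual 80% making IFNγ, the batch is ready for the killing assay.

As you finish gating and set up:

1. Draw the CD8 gate wide enough to include both stimulated and unstimulated cells. Keep any CD3 gate generous too, because the dimmest cells are often the strongest responders.
2. Set the IFNγ threshold on the unstimulated wells, using the same gate for both conditions.
3. Take effectors for killing from the untouched culture. The test wells have already been triggered, and any brefeldin A or monensin would interfere with their function.
4. If the killing readout is by flow, label the targets with a dye so that separating them from effectors doesn't depend on CD8 brightness.

IFNγ shows that the cells respond to antigen but doesn't predict exactly how well they kill, so use your normal titration. Effector to target ratios of 10:1, 3:1, 1:1 and 0.3:1 for four to six hours are a reasonable start with peptide-pulsed targets, alongside unpulsed and target-only controls. There's no need to repeat the stain.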